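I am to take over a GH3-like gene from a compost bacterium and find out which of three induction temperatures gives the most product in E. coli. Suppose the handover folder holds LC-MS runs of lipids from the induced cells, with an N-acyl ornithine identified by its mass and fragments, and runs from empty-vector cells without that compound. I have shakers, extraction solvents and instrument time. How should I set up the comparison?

The enzyme family makes me pause. A GH3-like enzyme that uses free fatty acids can leave no detectable product in living E. coli while being clearly active in supplemented lysate. If these cells were blank, I would assay lysate with labelled ornithine, ATP and Mg²⁺, trying palmitate and the expected hydroxy acid separately, before giving up on the gene.

But the folder shows an identified product in the cells and none in the control. This enzyme's activity is already visible where I want to measure it, so lysate reactions would add nothing to the temperature question.

I will grow replicate cultures at each temperature, with an empty-vector culture beside each set, and induce them all at the same density. I will harvest equal amounts of cells, add the same amount of internal standard to each and extract by the Bligh–Dyer method. Then I will divide the product's LC-MS peak area by the standard's, checking its retention time and fragments against the folder. I will stay with living cells and choose the temperature with the highest reproducible ratio.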